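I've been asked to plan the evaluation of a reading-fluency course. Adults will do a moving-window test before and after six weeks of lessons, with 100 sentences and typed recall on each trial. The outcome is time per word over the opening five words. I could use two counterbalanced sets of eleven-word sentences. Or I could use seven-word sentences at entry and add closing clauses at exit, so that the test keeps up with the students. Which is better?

The graded version sounds like good teaching, but it enlarges the task between two measurements that I mean to subtract. Scoring only the opening assumes that people handle the start of a job in the same way however much follows. They may instead choose a tempo for the whole job. With masks showing the full line, my readers could do so before the first keypress, although that mechanism is conjecture.

My instinct says that a harder exit test is conservative, so any gain would be all the more convincing. For this task the known effect runs the other way. The extra clauses would probably speed up the opening words, and a useless course could look like a success.

The fact to plan around is that lengthening sentences can take something like a quarter off the reading time of words that haven't changed, even while recall is being tested and is getting harder. The evidence comes from separate groups of readers, so I can't assume that size in people tested twice, or correct for it afterwards.

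I'll take the two eleven-word sets, with half the students starting on each. I'll pilot them for room to improve in recall, then freeze the length, the 100 trials and the probe mix for both visits. Since practice also speeds reading, a waiting-list group will take the same eleven-word tests six weeks apart, and I'll compare the groups' changes in log reading time.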